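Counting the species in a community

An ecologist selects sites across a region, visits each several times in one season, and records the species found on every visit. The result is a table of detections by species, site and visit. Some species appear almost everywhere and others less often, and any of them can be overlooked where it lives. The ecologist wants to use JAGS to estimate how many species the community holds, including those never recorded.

Fit a data-augmented multispecies occupancy model: append all-zero species, give every species a binary inclusion indicator, and sum the indicators to obtain richness N. Use Beta(0.001, 1) for inclusion probability and normal priors with standard deviation about 2.25 for logit-scale community means.

Before interpreting convergence, judge completeness. With S sites, J visits, occupancy ψ and detection probability p, average [1 − ψ(1 − (1 − p)^J)]^S over the community distributions from a pilot fit. This estimates the fraction of species missed.

Although poor convergence usually suggests weak data, the worst R-hat for N, above 1.5 or even infinite, arises when this fraction is near zero. The indicators then mix very slowly, and longer runs may not help. Check hyperparameters separately, vary the initial indicators, and inspect each chain's trace of N. Report persistent sticking, because a chain frozen at the observed count can look precise.

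Sparse surveys tend to escape this problem. However, once more than about 15–20% of species are missed, even converged estimates are wide and often inflated. Other samplers, parameterizations or priors may behave differently.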